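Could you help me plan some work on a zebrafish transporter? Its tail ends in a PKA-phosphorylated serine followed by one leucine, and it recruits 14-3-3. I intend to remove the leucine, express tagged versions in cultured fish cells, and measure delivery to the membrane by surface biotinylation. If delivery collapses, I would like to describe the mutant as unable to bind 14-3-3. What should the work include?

Start by titrating synthetic phosphopeptides of the parent and shortened tails side by side, because that measures binding without relying on a kinase. For fluorescence polarization, use 10 nM labelled peptide and 1 nM to 100 µM 14-3-3. Include several zebrafish isoforms and an unphosphorylated peptide control.

Biotinylation cannot supply this answer. In human TASK-3, the equivalent deletion removes most surface expression and impairs phosphorylation, yet the phosphopeptide still binds most isoforms at low micromolar concentrations. For your tail, a Kd of 3 to 25 times the parent's is only a first guess.

Next, run parent, deletion and serine-to-alanine constructs from cells on one gel containing 75 µM Phostag, with and without phosphatase. If the deletion is underphosphorylated, compare it with the parent for 10 minutes at room temperature with 20 nM PKA and 100 µM ATP. If it is phosphorylated normally, examine partners such as COPI alongside 14-3-3.

If the phosphopeptide binds, report its Kd and the phosphorylation result separately. If only the parent binds, call the deletion a knockout for the isoforms tested.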